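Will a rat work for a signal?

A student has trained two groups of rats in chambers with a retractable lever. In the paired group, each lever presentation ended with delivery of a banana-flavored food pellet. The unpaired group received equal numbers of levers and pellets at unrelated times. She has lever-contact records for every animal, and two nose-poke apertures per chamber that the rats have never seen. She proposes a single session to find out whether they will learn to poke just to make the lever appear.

The number of sessions needed depends on what the cue predicted. After ethanol training, a first test can miss conditioned reinforcement. Preference may appear only in certain later sessions, and only among sign-trackers, the animals that engage the lever in training, so about four daily tests are advisable. Exploration of unfamiliar apertures has not been proven to cause this delay, and brief habituation does not ensure a first-test effect.

This student's lever predicted food. Food cues commonly support a new response within one session, with no habituation described, so her proposal is sound. She proceeds as follows.

1. Identify sign-trackers from the training records. Write down the intended comparisons, including sign-trackers against the remaining paired rats, and choose a correction for multiple tests.
2. Remove the food cup and install both apertures, counterbalancing the active side within each group.
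3. Run the session without pellets. Extend the lever for 2.5 seconds after each of the first three active pokes, and thereafter for every second poke on average (variable-ratio 2). Inactive pokes have no consequence.
4. End the session 30 minutes after the first active poke, or at 60 minutes if the rat makes none.
5. Calculate (active − inactive pokes) for paired rats and subtract the same quantity for unpaired rats. Test this as the group-by-aperture interaction. The inactive aperture controls for general activity, and the unpaired group controls for the appeal of a moving lever.
6. Report contacts with the earned lever separately, since they show attraction without establishing reinforcement. Keep any correlation between sign-tracking and active pokes within groups, because pooling can inflate it.

A reliably larger preference in paired rats answers her question. Findings on timing vary among laboratories, and the ethanol delay rests on the work of just one, so she should inspect the counts at both apertures to confirm that the procedure behaves as expected in her chambers.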